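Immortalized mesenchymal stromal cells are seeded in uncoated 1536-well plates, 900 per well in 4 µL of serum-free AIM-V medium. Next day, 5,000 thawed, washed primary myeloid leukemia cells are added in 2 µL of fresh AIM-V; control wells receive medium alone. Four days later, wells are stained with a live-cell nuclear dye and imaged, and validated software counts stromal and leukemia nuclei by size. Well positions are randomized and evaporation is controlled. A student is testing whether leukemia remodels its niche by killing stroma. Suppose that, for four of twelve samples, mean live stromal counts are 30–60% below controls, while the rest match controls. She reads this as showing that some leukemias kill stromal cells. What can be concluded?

Randomized positions and controlled evaporation address the main plate artefacts, and the controls receive the same volume of fresh medium. Washing makes substantial cryoprotectant carryover unlikely. The eight unaffected samples also suggest that merely adding 5,000 cells does not spoil the count. Provided replicate wells agree, a 30–60% deficit is probably a real, sample-dependent effect.

What it represents is less clear, because the assay counts recognizable live stromal nuclei at one time point and never observes death. Immortalized cells may divide during the four days, and missing a single doubling would give a 50% deficit. Serum-free medium and fairly dense seeding may limit growth, but without a starting count this explanation remains open. Nutrient depletion could contribute too, as the leukemia cells are at roughly 800,000 per mL without feeding.

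A more specific concern is whether stroma stays equally countable in both conditions. These cells are attached to uncoated plastic without serum, so they have little supplied adhesive matrix and lack serum's protease inhibitors. Myeloid leukemia cells can release elastase and related proteases, whether alive or dying after thawing, in amounts that vary between patients. Washing would not stop release over the following days. Some samples could therefore make living stroma retract, clump or detach. Such cells might leave the focal plane, merge into one object, or present smaller nuclei that are scored as leukemia. Validation of the software on spread cells would not cover this, and medium-only controls would never experience it.

Loss of adhesion could thus produce the very pattern of four affected samples and eight unaffected ones. Even if detached cells later died, that could reflect fragile culture conditions with little bearing on the marrow niche.

The supported conclusion is that some samples reduce the number of detectable live stromal cells under these conditions, and killing has not been shown. I would ask for a repeat with the four active samples and a few inactive ones, following prelabelled stroma by time-lapse imaging with a death dye, in both uncoated wells and matrix-coated wells supplemented with a protease inhibitor such as α1-antitrypsin. The killing claim should wait for excess stromal death that persists when attachment is protected.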